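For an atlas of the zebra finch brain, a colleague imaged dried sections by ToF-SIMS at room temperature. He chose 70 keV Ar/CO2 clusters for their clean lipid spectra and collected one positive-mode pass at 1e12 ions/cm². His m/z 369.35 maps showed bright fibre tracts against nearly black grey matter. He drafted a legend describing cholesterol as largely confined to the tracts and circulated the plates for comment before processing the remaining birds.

Each pixel in these maps counts the cholesterol that impacts ejected, ionised and left intact enough to recognise. Darkness can therefore reflect poor ion production, and since grey matter membranes contain cholesterol, the legend is premature.

Ar/CO2 limits fragmentation without ensuring high counts. In dried brain under these conditions, harsher 40 keV C60 gives more m/z 369, although C60 also nearly misses grey matter in some labs.

He should restart with water clusters, sized as energy / (energy per mass × constituent mass). Using 70,000 / (0.20 × 18) gives roughly 20,000 molecules. On spare finch sections, he should compare water with C60 at the same dose, averaging counts / (dose × area) over about five grey matter and five tract areas. This matters because the rankings are thinly replicated and vary with sample and polarity. Water wins on pure films and in negative mode, but may not be brightest here.

For an atlas of relative abundance, water is preferable because it appears less matrix-sensitive. The tract-to-grey ratio still needs checking against independently measured concentrations.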